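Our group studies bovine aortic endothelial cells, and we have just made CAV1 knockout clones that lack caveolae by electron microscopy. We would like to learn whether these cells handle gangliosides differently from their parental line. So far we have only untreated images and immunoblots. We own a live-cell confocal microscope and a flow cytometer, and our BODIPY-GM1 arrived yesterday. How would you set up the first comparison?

Most people would bind the probe on ice, wash, and warm for 15 minutes. Do that only as a control in which you expect agreement, together with an unwarmed sample. Caveolae are slow carriers, and a short pulse can look normal in cells that missort a sustained load.

For the real test, supply 5 µM albumin-complexed BODIPY-GM1 throughout 3 hours at 37 °C. Wash it away and chase for 1 hour at the same temperature. Shortly before live imaging, add 20 nM LysoTracker Deep Red. Report each cell's background-subtracted BODIPY intensity within LysoTracker-positive structures as a fraction of its total, and measure retention on your cytometer. Missorting would appear as a higher lysosomal fraction, more retained probe, and a depleted perinuclear pool.

These conditions come from mouse fibroblasts, and results elsewhere are mixed, so establish whether they work in your endothelium. Vary concentration at a fixed 3 hours, then vary loading time at a fixed 5 µM, to locate where the genotypes diverge. Confirm any difference in several clones, preferably with CAV1 re-expression.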